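To unmask a protected phenol, chemists commonly use methanolic hydrochloric acid. With certain very electron-rich brominated rings, some product also loses bromine or acquires chlorine instead, probably through reversible bromination, and proton NMR may overlook the chloride. Consuming all the starting material thus says little about how many products a reagent makes.

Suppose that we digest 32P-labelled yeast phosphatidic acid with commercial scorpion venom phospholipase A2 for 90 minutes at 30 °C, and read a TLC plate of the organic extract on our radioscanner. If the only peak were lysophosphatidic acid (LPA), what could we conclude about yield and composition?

The enzyme, like the acid, might remove a second group, and the scanner would miss the product if that group were phosphate. Commercial bee venom enzyme can do so, probably through phosphatase contamination, turning LPA into monoglyceride. This is only a possibility for scorpion enzyme, but one peak would prove neither quantitative yield nor a mixture of just LPA and fatty acid.

1. Label the extract "crude LPA" until checked.
2. Count the input and both phases, identifying aqueous phosphate by chromatography and subtracting a no-enzyme control.
3. Run a plate in hexane/diethyl ether/acetic acid (60:40:1) with a monoglyceride standard, and stain with primuline.
4. If monoglyceride appears, shorten the digestion and purify the LPA.
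5. Measure recovered LPA by phosphate assay.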